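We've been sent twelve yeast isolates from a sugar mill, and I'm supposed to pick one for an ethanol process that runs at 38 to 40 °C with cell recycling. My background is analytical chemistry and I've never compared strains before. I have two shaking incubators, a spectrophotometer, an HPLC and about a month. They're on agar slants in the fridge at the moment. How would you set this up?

I'd screen all twelve in small fermentations, then recycle the best three, since survival over repeated batches will probably decide the winner.

- In week one, streak on YPD at 30 °C, purify single colonies and freeze stocks in 15% glycerol at -80 °C, or keep fresh slants. Include the current production strain as a benchmark.
- As soon as you have colonies, passage three cultures per isolate in YPD at 39 °C, recording OD600 and resetting to 0.1 daily for about a week, until densities settle. Differences in heat tolerance may not show for the first day or two, so screening straight from 30 °C could discard a good strain.
- Late in week two, ferment at 39 °C in triplicate from those separate cultures. Use 50 mL of process feedstock at 150 to 200 g/L sugar in 125 mL flasks with airlocks, starting at OD600 1 and shaking at 120 rpm. Measure ethanol, residual sugars and glycerol by HPLC at 24 and 48 hours.
- In weeks three and four, run the finalists through six to eight batches, with one incubator at 38 °C and the other at 40 °C. Centrifuge and reuse the cells, matching the plant's cell density, cycle time and any acid wash. Check viability each round by methylene blue staining or plate counts.

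Choose the strain that maintains yield, speed and viability, with little foaming. Around 0.45 g ethanol per gram of hexose is good. If feedstock is unavailable, use sucrose with 1% yeast extract and 2% peptone, though this flatters stress tolerance.

Weigh the flasks a few times daily for easy kinetics: each gram of CO2 lost represents about 1.05 g of ethanol. An uninoculated flask corrects for evaporation.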